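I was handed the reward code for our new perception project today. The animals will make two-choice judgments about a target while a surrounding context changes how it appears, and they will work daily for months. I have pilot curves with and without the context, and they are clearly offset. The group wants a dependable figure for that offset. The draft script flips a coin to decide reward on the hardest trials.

Does that coin protect us? The remaining errors still pile up on one side, so compensating earns more, and our offset would dwindle.

I need to pay according to appearance. I'll interleave neutral trials and model each curve's midpoint as a shared decision bias plus a context's perceptual shift, fixed at zero for neutral. Starting from pilot-based priors, I'll update every trial and switch the rewarded answer at the estimated perceptual shift alone. This approach has had little animal testing, so I'll first check that it recovers known shifts from simulated learners.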